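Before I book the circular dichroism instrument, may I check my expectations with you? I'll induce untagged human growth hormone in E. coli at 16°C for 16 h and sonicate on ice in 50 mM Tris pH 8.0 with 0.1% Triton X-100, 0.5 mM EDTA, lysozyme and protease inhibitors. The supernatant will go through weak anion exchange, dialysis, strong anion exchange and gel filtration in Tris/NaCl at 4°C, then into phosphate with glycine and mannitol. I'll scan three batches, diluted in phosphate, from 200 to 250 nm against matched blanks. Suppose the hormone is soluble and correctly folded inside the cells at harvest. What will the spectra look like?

Let's begin with what we have at harvest: a compact four-helix bundle with two disulfides, roughly half helical or a little more. We then need to ask whether anything changes it on the way to the cuvette, and whether anything besides protein distinguishes sample from blank.

Could extraction and purification leave it soluble but unfolded? Triton at 0.1% is a mild nonionic detergent, and growth hormone is stable at these pH values, with unfolding needing high temperatures or molar denaturant. Sonication can damage some molecules through heating or foaming, but we are on ice, and damaged material tends to aggregate and be lost in the spin or on the columns. To change the spectrum substantially, a large fraction would have to lose its helices yet still copurify as a monomer. That is unlikely.

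Now let's put sample and blank side by side. Triton absorbs in the ultraviolet and would be absent from the blank, so it would not cancel. However, it is uncharged and washes through two anion exchangers, with gel filtration still to follow. Any trace is achiral and would at most add noise or slightly inflate a concentration measured at 280 nm. Lysozyme is basic and should also flow through.

Glycine is achiral, and mannitol contributes essentially no signal in this range. Their baseline subtracts, although the light that glycine absorbs cannot be recovered by subtraction. After dilution in phosphate and with a 1 mm cell, that should mean only some extra noise near 200 nm.

So we expect three nearly superimposable alpha-helical spectra, with minima near 208 and 222 nm, the first usually slightly deeper. Mean residue ellipticity should be roughly −17,000 to −22,000 deg cm² dmol⁻¹ at the minima. The trace will rise through zero around 200 to 202 nm and return to baseline by 250 nm, as native growth hormone does.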